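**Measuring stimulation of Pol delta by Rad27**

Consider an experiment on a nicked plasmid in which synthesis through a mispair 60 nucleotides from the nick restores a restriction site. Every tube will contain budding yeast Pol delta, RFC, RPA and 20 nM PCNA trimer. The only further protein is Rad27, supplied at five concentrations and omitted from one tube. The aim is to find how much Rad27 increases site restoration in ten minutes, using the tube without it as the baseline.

Pol delta can restore a restriction site on its own by displacing the nicked strand, and the amount it makes depends on which other proteins are present. A baseline must therefore match the test reaction in everything except the factor being measured. The core mix fails that requirement when test reactions also contain Msh2-Msh6 at a level near that of PCNA. A slight excess nearly eliminates displacement product, so subtracting the core understates the nuclease's contribution.

Here, no tube contains Msh2-Msh6. The core mix is exactly the reaction lacking only Rad27. Although Rad27 itself binds PCNA, any consequence of that binding belongs to the net effect being measured.

Keep the storage buffer equal across tubes, stop the reactions together, and digest the DNA. Measure total cut DNA and mature product separately, since an unremoved flap slows one fragment and Rad27 can change mobility as well as yield. Describe the outcome as stimulation of synthesis and flap processing. For each Rad27 concentration, subtract the core-only value and plot the difference as planned.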